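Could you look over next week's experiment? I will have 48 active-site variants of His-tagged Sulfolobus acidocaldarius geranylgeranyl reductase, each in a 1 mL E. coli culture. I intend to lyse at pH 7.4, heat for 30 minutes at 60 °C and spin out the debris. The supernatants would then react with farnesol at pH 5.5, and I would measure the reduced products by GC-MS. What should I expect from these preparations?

You are taking this particular reductase from a neutral heat step to pH 5.5, so expect the preparations to largely precipitate, however good they look on a gel. The evidence is a passing observation and the cause is unknown, but unheated metal-affinity purification gives active enzyme with no detectable precipitation at that pH. Here is my plan.

1. Omit the heating. Filter each lysate, bind it to a 20 µL cobalt resin tip over five pipetting rounds, and wash.
2. Elute in 80 µL of 10 mM PBS, pH 7.4, with 25 mM EDTA and 50 mM NaCl. This strips the resin. If you substitute imidazole, desalt afterwards, because it resists acidification and can interfere with product derivatization and recovery.
3. Add 75 µL of eluate to 18.5 µL of 1.08 mM FAD, 13.52 mM farnesol and 135 mM succinic acid, pH 4.0.
4. Start with 6.5 µL of 1 M dithionite, which gives pH 5.5, and incubate for an hour at 37 °C.

Order the tips now and prepare all 48 variants this way.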